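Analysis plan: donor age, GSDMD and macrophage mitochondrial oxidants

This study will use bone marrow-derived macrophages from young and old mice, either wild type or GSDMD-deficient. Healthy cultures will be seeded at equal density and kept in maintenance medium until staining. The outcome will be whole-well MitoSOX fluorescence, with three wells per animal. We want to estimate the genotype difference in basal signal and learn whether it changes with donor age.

Whole-well comparisons can mislead when a stimulus causes more pyroptotic lysis in one genotype than in another. These cultures will be measured at rest, with no infection or other trigger of cell death. We will therefore compare their fluorescence directly by the standard procedure.

1. Each plate will carry all four combinations of age and genotype in randomized positions, so that plate differences do not track a biological group. Cell-free wells will provide the blank. The operator will work from coded sample names.

2. Wells will receive 2 µM MitoSOX in imaging solution and spend 30 minutes in the dark at 37°C under 5% CO₂. After a PBS wash, they will be returned to imaging solution and read at 510/580 nm with a fixed gain.

3. We will subtract each plate's mean blank from its readings. A well will be excluded only for a handling error documented before the codes are broken.

4. The three wells from each animal will be averaged. The mouse is the experimental unit, since wells from one marrow preparation are technical replicates.

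5. Each animal's value will be divided by the mean for young wild-type animals on the same plate, placing all plates on a common scale.

6. We will fit a two-way ANOVA containing age, genotype and their interaction. The planned contrasts are knockout against wild type at each age, with Holm's adjustment and a significance threshold of 0.05.

7. Figures will display every animal alongside group means. Each contrast will be given with its effect size, 95% confidence interval and adjusted P value.

We will interpret the contrasts as genotype differences in basal MitoSOX signal, and use the interaction term to judge whether those differences depend on donor age.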